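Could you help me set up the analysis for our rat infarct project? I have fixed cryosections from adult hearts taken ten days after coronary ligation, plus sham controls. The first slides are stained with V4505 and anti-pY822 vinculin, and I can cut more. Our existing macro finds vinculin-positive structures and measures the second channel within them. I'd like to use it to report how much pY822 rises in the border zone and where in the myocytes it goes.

Measure pY822 over whole myocytes, using alpha-actinin to define the cells and N-cadherin to define the intercalated discs. At this stage after infarction, expect both a cytoplasmic rise and concentration at discs. Your macro could capture the discs, look convincing, and lose the cytoplasmic increase.

V4505 cannot be assumed to mark all vinculin. It misses cytoplasmic pY822 puncta in developing mouse heart, perhaps through epitope masking, so check its coverage in your rat tissue.

First, validate the phospho-stain with phosphatase-treated neighboring sections and a second pY822 antibody. These are less decisive than Y822F tissue, but keep signal that passes even where V4505 is dark.

Next, collect thin, high-magnification confocal images of border, remote and sham myocardium under identical settings. Set thresholds from negative controls and subtract background. For each rat, report whole-myocyte mean intensity and mean disc intensity divided by mean cytoplasmic intensity.

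Finally, confirm the rise with phospho-to-total band ratios on denaturing blots if you have unfixed tissue. The corresponding pixel ratio will not tell you the fraction phosphorylated.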